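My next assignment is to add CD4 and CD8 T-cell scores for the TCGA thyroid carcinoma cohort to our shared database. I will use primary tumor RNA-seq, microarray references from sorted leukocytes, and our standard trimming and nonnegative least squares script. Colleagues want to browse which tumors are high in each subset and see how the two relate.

Before uploading, I need Pearson's r between the scores. This cohort gives opposing estimates despite reference trimming, most likely because a few extreme tumor genes reallocate signal between lookalike profiles.

At -0.3 or lower, I'll list the most abundant signature gene left in each tumor, erase all listed genes from every sample and reference, and rerun. I'll loop until r passes -0.3 and confirm that distinguishing markers are left.

That is a practical fix without established gains in accuracy. I'll upload the gene list and both correlations, noting that the final one reflects my stopping rule and cannot validate the scores.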